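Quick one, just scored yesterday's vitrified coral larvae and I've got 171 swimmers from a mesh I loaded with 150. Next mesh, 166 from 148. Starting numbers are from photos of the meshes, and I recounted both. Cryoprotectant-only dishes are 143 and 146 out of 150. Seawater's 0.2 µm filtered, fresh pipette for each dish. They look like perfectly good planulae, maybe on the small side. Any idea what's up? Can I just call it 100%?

Most likely some larvae cracked during vitrification or warming, or broke on removal from the mesh. Pieces can apparently survive, looking and swimming like small planulae. Your recounts and clean handling make miscounting or carryover unlikely, and the controls argue against the cryoprotectant alone.

So don't call it 100%, because one larva can yield several swimmers and hide others' deaths.

- Today, count only normally shaped, forward swimmers. Photograph about 100 each of treated, cryoprotectant-only and untreated siblings with a scale. Compare volumes, (4/3)πb²c with b half the length and c half the width, since a larva with a third of the volume is still 70% as long. A strong downward shift supports fragmentation, whereas shrinkage alone wouldn't explain the count.
- Report swimmers per larva loaded (1.14 and 1.12) with the treated-to-untreated median volume ratio. Multiplying that yield by the ratio of mean volumes gives a rough, unvalidated estimate of tissue recovered. Normal sizes vary too much for any cutoff to separate fragments cleanly.
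- Keep small and normal swimmers separately and compare settlement, since swimming doesn't prove they'll make polyps.
- Next run, include a mesh that is loaded, blotted and rinsed but never cooled. If it fragments, blot gently from below and let larvae float off. If only cooled meshes do, suspect cracking or ice, so leave less solution, avoid flexing the cold mesh and warm quickly.

For a per-larva survival figure, vitrify 24 to 48 larvae singly, warm each in its own well, and score each well once the next day. Separating them after warming could mean picking fragments.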